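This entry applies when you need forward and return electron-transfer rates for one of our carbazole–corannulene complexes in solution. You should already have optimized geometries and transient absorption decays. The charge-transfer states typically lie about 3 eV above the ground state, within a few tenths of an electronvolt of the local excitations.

1. Use an optimally tuned range-separated functional, because mixing depends on where the charge-transfer states fall.
2. Assemble the donor-minus-acceptor charge matrix for all low-lying states, including bright states and, above all, the ground state. Treating recombination pairwise lets the wide gap amplify contamination from neighboring states, sometimes exaggerating couplings 30- to 100-fold. High charge-transfer purity earns no exemption. Separation is more forgiving, changing by up to about threefold in either direction.
3. Diagonalize the matrix to distinguish neutral combinations (eigenvalues near 0) from charge-transfer ones (near ±2).
4. Transform the Hamiltonian accordingly and rediagonalize each block, which leaves the couplings between the blocks.
5. Repeat with more states until recombination couplings level off, since omitted states may contribute.
6. Take driving forces from relaxed geometries with state-specific solvation, because linear response can leave charge-transfer energies too high.
7. Model all Marcus–Levich–Jortner rates together with internal conversion, since the channels compete.
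8. Compare with pairwise results and your decays, because findings elsewhere are mixed. Agreement with experiment is only indirect support, as inverted-region rates also depend sharply on driving force and reorganization energy.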